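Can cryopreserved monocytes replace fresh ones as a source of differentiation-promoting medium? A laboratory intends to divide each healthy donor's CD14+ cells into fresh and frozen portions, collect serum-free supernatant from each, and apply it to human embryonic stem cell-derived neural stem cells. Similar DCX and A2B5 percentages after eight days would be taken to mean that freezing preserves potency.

Each percentage arises from secretions acting on a particular recipient culture, so potency is the treated percentage minus the cell-free control percentage. For at least one such line, that difference is about zero for both markers in Neurobasal/B27, despite being positive in KnockOut DMEM/F-12/B27. For A2B5, it also vanishes at passages 20–30.

It follows that unequal preparations can match simply because both score zero. Equivalence is informative only when the fresh preparation beats its control. Therefore use cells below passage 10 in KnockOut DMEM/F-12/B27, confirm the fresh response, and compare preparations at 5%, 12.5% and 25%.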